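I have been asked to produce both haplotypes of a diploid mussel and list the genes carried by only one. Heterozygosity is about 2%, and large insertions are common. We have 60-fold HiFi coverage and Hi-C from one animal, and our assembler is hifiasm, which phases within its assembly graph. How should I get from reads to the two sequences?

I am looking for what differs between two copies, so I should ask whether anything along the way keeps only what they have in common. If it did, the differences would be preferentially thrown out. That happens in FALCON-Phase, which aligns finished haplotigs to primary contigs and cuts off the unmatched ends. In an animal like this, it could lose many of the genes I want.

But that loss needs a stage where one haplotype is placed on the other and clipped to fit. Hifiasm follows each haplotype's own path through the graph, so there is no such stage and no placement script to change.

I'll run it in its ordinary Hi-C mode, do our routine quality checks, and annotate and compare the two haplotype assemblies.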